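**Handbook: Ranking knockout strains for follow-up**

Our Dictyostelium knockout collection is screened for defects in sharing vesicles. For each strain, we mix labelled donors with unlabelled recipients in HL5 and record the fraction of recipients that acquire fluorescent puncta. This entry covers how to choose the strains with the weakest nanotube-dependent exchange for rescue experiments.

1. Measure each strain's background in 50 µM cytochalasin D, because it should leave no detectable tubes.
2. Never substitute latrunculin B. At 10 µM it multiplies Dictyostelium tubes roughly 25-fold, which could scramble the ranking.
3. Image live cells in latrunculin B with and without cytochalasin D. Evidence is limited and untreated tubes are scarce, so losing the induced tubes is your check for each strain.
4. Rank strains by transfer in matched DMSO minus background. Call this cytochalasin-sensitive transfer, because engulfment and motility may also fall.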